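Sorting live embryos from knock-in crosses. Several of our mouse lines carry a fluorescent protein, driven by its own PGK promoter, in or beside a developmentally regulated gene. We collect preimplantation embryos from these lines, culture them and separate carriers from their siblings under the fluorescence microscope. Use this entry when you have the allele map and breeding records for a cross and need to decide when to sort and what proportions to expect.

1. **Look up when the embryo begins transcribing each host gene strongly.** Use that stage as the provisional reporter onset, ignoring maternal stores and trace expression. This step matters most, because PGK can follow the timing of its locus. Expect signal around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2. Treating PGK as always on predicts too many positives at a late locus, while assuming early silence misses them at an early one.

2. **Note which parent carries the cassette.** Use the father where possible, since a carrier mother may load her eggs with fluorophore regardless of embryo genotype.

3. **Calculate the visible fraction, p = t × d.** Inheritance alone does not make an embryo visible. Transmission t is 0.5 with one heterozygous parent. The detectable fraction of carriers, d, starts near zero and approaches one after onset, with dim carriers in between.

4. **Give each colour its own p.** For unlinked reporters, expect pA(1 − pB) with A alone, pB(1 − pA) with B alone, pA × pB with both and (1 − pA)(1 − pB) with neither. A doubly heterozygous father therefore gives half early-colour and half dark embryos between onsets, and four equal classes only after both.

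5. **Measure d before relying on it.** Follow individual embryos beside noncarriers, then genotype them. Host timing rests on qualitative evidence from two loci, and fluorophore brightness and maturation may contribute. It is not established for CAG, safe-harbour insertions or random transgenes, and it does not predict which cells glow.

6. **Sort at the earliest clean separation.** First signal may be too faint. Start with morulae for Pou5f1 and about E4.5 for Sox2.

7. **Confirm that about half are positive for each reporter.** A shortfall suggests carriers among your dark controls. For knockout alleles, also immunostain both pools for the target protein.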